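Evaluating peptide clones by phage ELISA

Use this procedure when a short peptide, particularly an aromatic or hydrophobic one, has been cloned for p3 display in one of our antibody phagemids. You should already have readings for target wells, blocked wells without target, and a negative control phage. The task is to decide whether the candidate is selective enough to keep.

1. Check the vector map between insert and p3. Tags and spacers often total about 25 residues, and joining them to a selective peptide can cause binding to blocked wells.
2. Withhold judgment on high background, even with clean controls. Control clones lack that particular pairing, while additional blockers leave it intact.
3. Make a version reading signal peptide, peptide, three alanines, p3. Inverse PCR can remove both tags and amber codon, and detection through the phage coat still works.
4. Assay serial dilutions of both versions on target and blocker alone. Match virion concentrations so that dose cannot explain a difference, and include both peptide-free vectors as baselines.
5. Keep the short version if it loses background and retains binding. Persistent background calls for plastic and blocker tests. Extend the spacer only when target binding is lost, as may happen at recessed sites.
6. Verify selectivity with synthetic peptide on its intended support, since format can alter behavior.

This spacer is a starting point supported by a single peptide. Step 4 shows whether it suits yours.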